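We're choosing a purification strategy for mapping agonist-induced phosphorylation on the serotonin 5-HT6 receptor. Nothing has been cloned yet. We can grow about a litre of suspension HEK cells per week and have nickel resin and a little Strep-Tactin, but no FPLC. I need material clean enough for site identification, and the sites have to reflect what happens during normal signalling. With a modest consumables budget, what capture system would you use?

I'd use an N-terminal Twin-Strep tag behind a cleavable signal peptide, with batch capture on your Strep-Tactin. It's cleaner than nickel, needs no FPLC and leaves the intracellular phosphorylation regions untouched. Even on a long tail, a bulky C-terminal tag can weaken signalling in some receptors without changing antagonist binding. Either end needs checking for 5-HT6, so keep expression modest, and first compare full cAMP curves and internalisation with untagged receptor at similar levels.

Start with 250 ml per condition, comparing vehicle with 10 µM serotonin for 5 to 10 minutes in serum-free medium. Solubilise membranes in 1% DDM with 0.1% CHS, with protease and phosphatase inhibitors throughout. Block free biotin with avidin, capture on 100 µl resin, and elute with 5 mM desthiobiotin (50 mM biotin for XT resin).

A gel band is clean enough for mass spectrometry, and separate trypsin and chymotrypsin digests improve coverage. Include an N-terminal FLAG tag as a fallback if recovery is poor.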